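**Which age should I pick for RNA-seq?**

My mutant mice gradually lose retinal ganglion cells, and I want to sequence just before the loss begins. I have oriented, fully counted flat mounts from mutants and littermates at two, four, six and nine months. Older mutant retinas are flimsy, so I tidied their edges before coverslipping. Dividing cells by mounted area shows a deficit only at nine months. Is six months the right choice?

**Best answer**

You can't tell yet. The edges you tidied contain relatively few ganglion cells, so removing them raised the mutants' averages. That could conceal an earlier decline. Raw totals could mislead you the other way, because discarded cells look like dead ones.

Date the onset using one anatomical region across all ages and genotypes. With images at equal scale, convert tissue pixels to radius from the optic disc and angle from superior. Unroll thin rings into centered rows in angular order, skipping relief-cut gaps but leaving holes and folds as missing values. Move the counts with the pixels. Stack the masks at the disc, keep only what every retina contains, and calculate cells divided by area there for each mouse.

Now compare mutants with littermates at each age, and sequence before the curves begin to separate. Plot your original values too, because nobody can give you a dependable correction factor, and six months may still hold. If degeneration starts in the far periphery, you will need new, intact mounts to see it.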